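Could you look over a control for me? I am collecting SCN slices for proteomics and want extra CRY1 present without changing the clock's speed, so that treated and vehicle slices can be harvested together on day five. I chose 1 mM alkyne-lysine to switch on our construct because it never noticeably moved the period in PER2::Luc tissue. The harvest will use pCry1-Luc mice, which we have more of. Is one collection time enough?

Probably not, because 1 mM is likely to slow these slices. You chose it in a line where PER2, a partner of CRY1, is fused to luciferase. SCN from pCry1-Luc mice keeps native PER2 and appears more sensitive. Expect nearly an hour of lengthening at your supposedly silent dose, and up to about twice your accustomed effect at higher ones. Over five cycles, your groups could drift roughly four hours apart, making time-of-day differences look like protein regulation.

Start by recording both lines with vehicle, 1 mM and a few lower concentrations, using a single virus preparation. Compare each slice's period before and during treatment, since matching baselines tell you little about sensitivity. Confirm that any slowing lasts several cycles, disappears after washout and shows up in calcium too.

Then either choose a dose that still induces CRY1 with negligible drift in pCry1-Luc, or harvest each slice at the same phase of its own rhythm. My figures rest on little evidence, and the fusion is only a suspected cause, so let your pilot set the schedule.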